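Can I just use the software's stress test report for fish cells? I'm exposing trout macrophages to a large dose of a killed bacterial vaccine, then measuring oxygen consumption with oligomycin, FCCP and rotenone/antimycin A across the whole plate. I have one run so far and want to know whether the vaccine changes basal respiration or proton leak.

Test its background first. The report subtracts your last reading, which in macrophages loaded with mycobacteria can end up above baseline following FCCP, producing negative basal and leak values. That may or may not carry over to your vaccine.

On a trial plate, give half of each group solvent instead of FCCP, allowing six or more wells per half. If both halves finish together, keep the report. If the FCCP half finishes higher, average each group's normalized post-rotenone/antimycin minima from its solvent wells. Basal is last baseline minus that average, and leak is the oligomycin minimum minus it.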